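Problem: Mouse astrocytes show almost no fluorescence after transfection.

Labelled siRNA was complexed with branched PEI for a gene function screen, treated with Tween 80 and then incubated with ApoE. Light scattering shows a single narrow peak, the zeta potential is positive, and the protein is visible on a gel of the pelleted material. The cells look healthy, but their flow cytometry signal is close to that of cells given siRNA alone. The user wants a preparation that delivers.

Suspect the Tween 80 (polysorbate 80) first, and remake the complexes without it. Although it anchors ApoE to solid nanoparticles, it can remove nearly all uptake of electrostatic polyplexes. Normal size and charge do not exclude this, and the ApoE band may even be stronger in a failed batch. Breakup in culture medium is a possible but unconfirmed cause. Reducing the surfactant is unreliable, as low concentrations can destabilize PEI complexes.

1. Work out the polymer required. Its mass in pg equals pmol siRNA × nucleotides per duplex × N/P ratio × mass per protonatable unit. For PEI, use 43 g/mol and begin around N/P 7.
2. Pipette the polymer into the siRNA in 10 mM HEPES, pH 7.2, and let it stand for 30 minutes.
3. Bring ApoE to 12.5 µg/mL and hold at room temperature for one hour. Adjust this starting concentration according to uptake.
4. Give each well of a 24-well plate 50 pmol labelled siRNA in serum-free medium for 24 hours. Run free siRNA and volume-matched uncoated complexes in parallel. To confirm the diagnosis, include complexes with Tween but no ApoE.
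5. Quench external fluorescence with trypan blue, then read by flow cytometry. Measure knockdown as well, and select the formulation on these two results.
6. Assess binding in a separate batch. Pellet twice at 12,500 g for 10 minutes and run SDS-PAGE next to an ApoE standard. With PEI, Coomassie may show no band.

Most of the recovery should come from dropping the surfactant. ApoE itself adds little to PEI uptake and may not yield useful silencing. A hydrophobic polymer is likely to hold more protein and benefit more.

The evidence is confined to very few polymers in glioma cells, so the astrocyte controls matter. Before attributing any gain to receptors, check whether receptor-associated protein competes it away.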